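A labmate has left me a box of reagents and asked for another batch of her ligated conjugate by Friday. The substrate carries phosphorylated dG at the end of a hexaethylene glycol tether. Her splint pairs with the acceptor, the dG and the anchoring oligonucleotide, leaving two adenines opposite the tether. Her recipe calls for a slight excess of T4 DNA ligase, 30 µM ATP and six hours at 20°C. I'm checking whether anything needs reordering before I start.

Unpaired adenines become a liability when their stack is longer than the tether can reach. Six span about 29 Å against this tether's typical 19 Å, and at that length thymidines do far better, probably by looping out. Her splint has only two, which span 18.6 Å and already fit. Switching to thymidines would gain little, so I have nothing to reorder. I'll follow her recipe as written, expect most of the dG substrate to ligate in six hours, and confirm that on a denaturing gel before purifying.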